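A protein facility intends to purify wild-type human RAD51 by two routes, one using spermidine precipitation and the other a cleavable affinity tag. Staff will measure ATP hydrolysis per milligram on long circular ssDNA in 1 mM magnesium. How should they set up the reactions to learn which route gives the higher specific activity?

Specific activity is rate divided by protein mass. For equal masses at DNA concentration D, the comparison therefore reduces to R(D) = v₁(D)/v₂(D).

If both rates reached a plateau, any large D would give the same R. But wild-type RAD51 in this system speeds up and then slows as ssDNA increases. Nor must that slowdown cancel in a ratio: a variant that is almost twofold slower at 3 nucleotides per protomer can look like wild type in excess DNA. Two preparations might converge as well.

It follows that D should be tied to protein concentration: D = 3 × 2 μM RAD51 = 6 μM nucleotides.

To verify the choice, assay both preparations at 2 μM with 1 mM ATP and 0, 3, 6, 12 and 60 μM nucleotides, going higher if rates keep rising. Keep carryover of DNA storage buffer small and uniform. Designate one preparation as the reference, and use its optimum if its rate drops or the curves converge.

Unless that optimum lies elsewhere, the facility should rank the routes at 6 μM nucleotides and saturating ATP.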